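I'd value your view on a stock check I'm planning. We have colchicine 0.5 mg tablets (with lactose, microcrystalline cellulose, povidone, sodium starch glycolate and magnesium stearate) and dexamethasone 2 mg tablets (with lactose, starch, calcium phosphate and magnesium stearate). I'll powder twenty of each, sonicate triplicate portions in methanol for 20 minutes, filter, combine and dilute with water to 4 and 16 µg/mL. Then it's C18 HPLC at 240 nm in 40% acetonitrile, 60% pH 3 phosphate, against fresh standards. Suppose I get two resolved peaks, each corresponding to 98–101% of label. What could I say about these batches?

The first consideration is whether excipients could contribute to either peak. Cellulose, starch, sodium starch glycolate and calcium phosphate are essentially insoluble in methanol and are largely removed by filtration. Any dissolved lactose has negligible absorbance at 240 nm and elutes near the solvent front, and traces of stearate have no useful chromophore there. Povidone does dissolve, but it absorbs mainly at shorter wavelengths and is unlikely to form a sharp peak matching either drug. To disguise a failing batch, an excipient would have to co-elute and supply several percent or more of the signal from a strongly absorbing drug, which is implausible with these ingredients.

Incomplete extraction or degradation during preparation could also bias the result. Both drugs dissolve readily in methanol at these quantities, and twenty minutes of sonication should be ample for powdered tablets. Dilution to 4 and 16 µg/mL leaves both below their aqueous solubilities. Colchicine is light-sensitive, so its solutions belong in amber glass, but all such losses from the samples would lower the result. Obtaining 98–101% despite them would require an overstrength batch offset by a coincidentally matching loss, which is unlikely for one product and more so for two.

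Provided the retention times match the standards, the results can be taken at face value. The batches contain on average about 0.49–0.505 mg of colchicine and 1.96–2.02 mg of dexamethasone per tablet, comfortably within customary assay limits of 90–110% or 95–105% of label. Because twenty tablets were pooled, the conclusion concerns mean content and does not establish tablet-to-tablet uniformity, dissolution or compliance with impurity limits. For the intended stock check, both batches are at their labelled strength.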